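How much does a gene produce once it has been turned off?

Malaria researchers silence the genes for a parasite surface protein, then measure how much antibody binding to infected blood cells disappears. The method undervalues that protein as a target, probably because the silenced parasites still display some of it.

Bioengineers meet something similar when they shut down a T7 promoter, a powerful genetic switch, in bacteria. Even with saturating repressor, output continues, and stronger promoters leak more. Models that assume a common background therefore promise too much repression.

In both cases, a reduced quantity seems to have been mistaken for an absent one.

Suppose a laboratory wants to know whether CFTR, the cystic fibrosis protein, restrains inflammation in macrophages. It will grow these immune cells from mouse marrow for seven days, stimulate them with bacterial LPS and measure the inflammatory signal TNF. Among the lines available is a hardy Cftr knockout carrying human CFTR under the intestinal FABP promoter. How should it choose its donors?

The hardy line makes a valid test only if its added gene is silent in macrophages. Like the silenced parasite or the repressed promoter, it may supply what the experimenter believes is gone, shrinking the difference between groups. CFTR would then look unimportant.

Analogy can only raise that suspicion, but these macrophages are known to make human CFTR RNA at roughly the normal mouse level. Nobody knows why, and restored function is plausible but unproven. A normal TNF response therefore cannot show that CFTR is dispensable. The laboratory should choose knockouts without the transgene, with wild-type littermates, and confirm deficiency in the cultured macrophages using RNA and protein assays that detect both species' CFTR.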